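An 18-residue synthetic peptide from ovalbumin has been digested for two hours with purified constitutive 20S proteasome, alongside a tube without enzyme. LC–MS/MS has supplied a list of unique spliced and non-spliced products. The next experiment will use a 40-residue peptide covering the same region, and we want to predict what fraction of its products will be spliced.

Releasing an end fragment takes one cut rather than two, which probably favors its splicing. Let w be the fraction of products retaining an original end, T their spliced fraction, and I that of the remainder. Adding both classes gives

spliced share = wT + (1 − w)I.

Provisionally, T = 0.5 and I = 0.13, giving 0.13 + 0.37w. Lengthening multiplies pairings but lowers w, so the share falls. Assuming w = 0.2 predicts about 20%; check each term in a pilot.

The derivation assumes real splices. Digested synthesis impurities escape enzyme-free controls, so exclude junctions found in faulty precursors and verify key products using independently synthesized substrate.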